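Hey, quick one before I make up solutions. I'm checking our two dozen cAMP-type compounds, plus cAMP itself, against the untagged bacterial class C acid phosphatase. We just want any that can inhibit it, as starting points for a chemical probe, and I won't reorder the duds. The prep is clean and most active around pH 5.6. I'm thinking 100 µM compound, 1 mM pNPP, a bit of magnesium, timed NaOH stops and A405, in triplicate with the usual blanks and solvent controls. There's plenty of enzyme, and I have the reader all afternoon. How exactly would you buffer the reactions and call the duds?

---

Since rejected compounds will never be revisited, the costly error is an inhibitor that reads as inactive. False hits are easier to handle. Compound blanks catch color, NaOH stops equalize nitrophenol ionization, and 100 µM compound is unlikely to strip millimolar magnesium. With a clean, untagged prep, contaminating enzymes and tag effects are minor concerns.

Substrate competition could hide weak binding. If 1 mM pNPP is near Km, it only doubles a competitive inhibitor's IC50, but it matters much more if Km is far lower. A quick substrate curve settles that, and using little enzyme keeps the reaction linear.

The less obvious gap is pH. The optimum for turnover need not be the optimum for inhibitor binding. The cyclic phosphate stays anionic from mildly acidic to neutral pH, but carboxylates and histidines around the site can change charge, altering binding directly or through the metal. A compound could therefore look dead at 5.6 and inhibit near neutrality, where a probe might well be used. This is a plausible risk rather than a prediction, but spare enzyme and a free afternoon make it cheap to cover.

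How far apart should the conditions be? A group that titrates near 7 would be only half switched at neutrality, so pH 8 is the stronger test. Experimental evidence, though thin, adds that cAMP can stimulate a class C enzyme at 5.6 yet inhibit it at 8. Retesting only the acidic hits would lose exactly that compound, and the blanks and solvent controls would look perfect.

Screen every compound at 100 µM in both 50 mM sodium acetate at pH 5.6 and 50 mM Tris at pH 8, each with 100 mM NaCl and 1 mM MgCl2. Keep pNPP at 1 mM unless the substrate curve puts Km well below that. If the enzyme is slow at pH 8, add more or incubate longer, staying in the linear range.

Stop with NaOH and divide each blanked rate by the solvent control at the same pH. Keep anything that reproducibly inhibits beyond control scatter at either pH, and call a dud only when it inhibits at neither.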